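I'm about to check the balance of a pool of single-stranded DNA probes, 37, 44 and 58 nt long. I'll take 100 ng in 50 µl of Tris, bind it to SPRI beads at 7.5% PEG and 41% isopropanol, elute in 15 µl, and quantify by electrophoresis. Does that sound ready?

You'll be taking a census from one side of a separation. Anything that prefers the other side gets undercounted, however good the measurement. Surveys of deer hides can miss one parasitic worm for this reason: its nodules mostly stay on the carcass at skinning.

Your beads are the hide, and your shorter probes mostly stay behind in solution. Expect roughly 10%, 40% and 80% recovery, from shortest to longest. A balanced pool would appear to need substantial topping up.

Choose the isopropanol for your shortest probe, which means at least 51% for 37 nt. Add 163 µl of bead suspension (20% PEG, 2.5 M NaCl) and 222 µl of isopropanol to keep PEG unchanged. About a fifth of that probe will still be lost, so measure each probe's recovery alone by fluorometry and correct the proportions.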